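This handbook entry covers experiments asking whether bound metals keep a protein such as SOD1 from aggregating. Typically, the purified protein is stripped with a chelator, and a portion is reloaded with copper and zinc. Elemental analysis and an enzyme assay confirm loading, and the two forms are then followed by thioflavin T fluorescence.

1. Reserve unstripped protein and measure its metals. It provides a control that bypasses reloading, although its copper sites are often underfilled.

2. Compare thiols in all three preparations, because copper can oxidize cysteine irreversibly while loading and activity look perfect. Treat 0.5 mg/ml protein for three hours with 3 mM fresh 5 kDa maleimide-PEG (1% SDS, pH 7, 37 °C), then run SDS-PAGE. Read upward shifts against unstripped protein, as buried cysteines may react incompletely.

3. Investigate any loss. Mass gains of 32 or 48 Da indicate added oxygen, and relabeling after reduction and reductant removal tests reversibility.

4. Assay reloaded protein where unstripped protein aggregates, because reloading can make protection look complete. For SOD1, shake with a Teflon bead at 37 °C in 1 M guanidine, pH 3. Also check whether stripping again restores aggregation.

5. Attribute inhibition to metals only if thiols persist and the inhibition reverses. Otherwise, report unstripped versus apo-protein with occupancies. Avoid asserting that oxidation caused the block, since that evidence is correlational.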